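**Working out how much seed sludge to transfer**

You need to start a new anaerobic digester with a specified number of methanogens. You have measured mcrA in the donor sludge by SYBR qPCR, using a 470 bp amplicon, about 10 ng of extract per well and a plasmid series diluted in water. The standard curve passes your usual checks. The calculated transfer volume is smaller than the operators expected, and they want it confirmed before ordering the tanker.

Rerun the assay with non-target DNA at 0.05 ng/µL in the whole master mix, including the blanks. Use 1 µL of 1 ng/µL carrier per 20 µL reaction, choosing DNA without primer binding sites, such as checked pUC19.

**Likely cause:** Long targets can amplify poorly in wells with almost no DNA. Your standards then lag behind the sludge extracts, inflating the count, sometimes severalfold, and shrinking the transfer volume by the same factor. The standard curve can still pass.

**Confirmation:** Export fluorescence without baseline subtraction and let LinRegPCR estimate each baseline. Fit log10 fluorescence against cycle over four to six exponential cycles, and calculate percent efficiency as 100 × (10^slope − 1). Standards and sludge should agree, within 70–110%. Blanks should remain negative and melt peaks unchanged.

**If they still disagree:** Compare 0, 0.025, 0.05 and 0.1 ng/µL, and keep the lowest dose that aligns them. This remedy rests on limited evidence, and some mixes do not respond. Recalculate the volume only from a run with matched efficiencies.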